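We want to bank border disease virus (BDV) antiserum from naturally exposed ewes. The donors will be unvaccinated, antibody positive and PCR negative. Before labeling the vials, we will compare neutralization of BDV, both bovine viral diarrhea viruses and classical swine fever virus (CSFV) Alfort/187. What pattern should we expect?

You would be excluding a diverse group by testing one member, and recognition often depends on details that relatives don't share. Botanists meet this with a lignin stain that detects mainly one residue: lignified anthers can look nearly blank, probably through altered composition.

Your narrow probe is Alfort/187, a genotype 1 strain. Expect BDV to lead if the ewes had BDV, but probably also if they had a CSFV-related ovine pestivirus. On the little evidence available, such sera neutralize genotype 1 weakly and genotype 2 strongly, so you could bank a mislabeled standard.

One strain cannot cover CSFV. Include two genotype 2 strains from the start, plus the ovine virus if available, and titrate to endpoint. Label a serum probable BDV only if BDV leads every other species' highest titer at least fourfold.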